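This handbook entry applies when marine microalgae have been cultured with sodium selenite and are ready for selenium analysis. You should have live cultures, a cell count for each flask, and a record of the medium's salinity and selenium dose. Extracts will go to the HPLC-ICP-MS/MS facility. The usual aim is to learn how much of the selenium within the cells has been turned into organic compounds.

The essential precaution is to put phosphate in all three washes. Salt solution alone can leave selenite attached to cells, making them appear to have converted less than they have.

1. Mix 0.6 M NaCl, 2.4 mM NaHCO₃ and **25 mM sodium phosphate**, adjust to pH 7.5 and keep on ice. The salt provides osmotic support, and phosphate probably displaces selenite from surface sites. Leave out calcium and magnesium, because they can precipitate it as phosphate salts.
2. Pellet the culture for 20 minutes at 5,700 × g and 4 °C. Do not filter, because glass fiber can leave several times more selenite even after washing.
3. Resuspend fully in the cold solution in a 5 mL tube, so that it reaches every cell. Spin for 10 minutes at 3,800 × g and 4 °C, then draw off the liquid. Even droplets matter, as a pellet may contain only tens of nanograms of selenium.
4. Perform step 3 twice more, since a single wash leaves carryover.
5. Plunge the pellet into liquid nitrogen at once to halt metabolism.
6. For each new strain, divide one pooled culture among one, two and three washes, with and without phosphate. Measure selenite and organic peaks per cell **in the extracts**, checking selenite by standard addition. A final saline rinse can be blank while the cells remain coated.
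7. Accept the procedure when selenite flattens out and organic peaks are steady. Try a fourth wash if selenite keeps dropping. If organic peaks also drop, adjust salinity or spin force, because cells may be leaking or getting lost.
8. Record the residue as putative, wash-resistant selenite. Retention time cannot establish identity, nor washing location.

These settings are workable but unoptimized, and support for them is limited to very few species in stationary phase at 100 µg Se/L. Revalidate for fragile, freshwater or calcified cells, matching the medium's osmolality. Whether decalcification is needed is unknown.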